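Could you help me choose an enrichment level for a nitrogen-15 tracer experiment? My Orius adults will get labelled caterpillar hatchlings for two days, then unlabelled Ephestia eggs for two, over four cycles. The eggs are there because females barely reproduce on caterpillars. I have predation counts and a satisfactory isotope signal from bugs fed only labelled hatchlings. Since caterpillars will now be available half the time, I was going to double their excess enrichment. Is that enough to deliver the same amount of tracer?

Doubling will probably deliver only about a third of what you want. Your counts came from bugs that never had a good meal. Egg-fed adults seem to coast on reserves through a two-day gap and leave most hatchlings alone.

Calculate relative intake as r × f. Here f is the share of time with caterpillars, 0.5, and r is consumption during those periods relative to caterpillar-only feeding, provisionally 0.3. The product is 0.15, so matching the tracer ingested would take roughly six to seven times the excess enrichment, provided hatchlings are drained equally thoroughly.

Before buying label, measure r with unlabelled prey, because 0.3 comes from a single predator and food pairing. Run both diets for several cycles with the same surplus of hatchlings, starting half the alternating bugs on each food. Count survivors at every swap, note dead predators, and correct for losses in bug-free dishes. Then use 1/(r × f) as your multiplier. Check the signal in a small labelled batch too, since nitrogen from the eggs will dilute it.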